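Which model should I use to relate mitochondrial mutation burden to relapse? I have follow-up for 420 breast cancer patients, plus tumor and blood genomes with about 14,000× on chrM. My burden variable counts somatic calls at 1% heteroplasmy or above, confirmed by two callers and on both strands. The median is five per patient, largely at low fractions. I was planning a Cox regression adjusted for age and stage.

Cox regression is reasonable, but first establish that your predictor counts mutations. Five per patient, mostly at low fractions, could be a severalfold overcount. High coverage does nothing to systematic error, callers reading the same data can agree on a mistake, and an artifact can show on both strands while narrowly escaping detection in blood. False calls could dilute a true association, or create one if they track a batch that also differs in outcome.

Choose the cutoff before looking at relapse.

1. Assemble a benchmark of calls made by both callers, with tumor heteroplasmy over 5%, blood under 1%, and two or more supporting reads on each strand. Remove the error-prone positions 513–525 and 3105–3109.
2. Draw its spectrum by strand and trinucleotide context. C>T on the heavy strand and T>C on the light strand should dominate. Give the control region its own panel, because the bias flips there.
3. Draw the same plots for 1–2%, 2–3% and 3–5%. Spend most of your effort here, watching for lost strand bias and more transversions, above all T>G. A screen for C>A oxidation alone would overlook this.
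4. Estimate each bin's minimum artifact share as roughly (p − r)/(1 − r), where p and r are the T>G fractions in the bin and the benchmark. This presumes that the true spectrum does not change with heteroplasmy.
5. Stay at 5% unless all the bins you would add match the benchmark. Compare the resulting burden and recurrent sites with independent breast cohorts if you can.

Now recount and fit your model, stating the threshold. Report abnormal lower calls as unresolved, and do not extrapolate from them. Your result will not address real mutations below the cutoff. To study those, validate a subset in independent, error-corrected libraries.

The evidence behind 5% is thin and the artifact's cause is unknown, so step 3 could support 1% in your workflow.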